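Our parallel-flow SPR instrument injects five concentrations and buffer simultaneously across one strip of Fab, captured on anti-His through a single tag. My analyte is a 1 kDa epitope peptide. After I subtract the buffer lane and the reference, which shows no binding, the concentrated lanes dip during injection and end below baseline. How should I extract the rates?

Fit the phases separately. Binding appears to release your much heavier Fab, and even a simultaneous buffer lane misses that loss, biasing a global fit.

Cut association before the dip and fit R = Req × (1 − exp(−kobs × t)). Plot kobs against molar concentration, and the slope is ka. From injection end, fit R = A × exp(−kd × t) + offset, allowing a negative offset for the missing Fab.

This approximation lacks independent confirmation, so vary your cutoffs and switch to biotin capture if the rates change.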